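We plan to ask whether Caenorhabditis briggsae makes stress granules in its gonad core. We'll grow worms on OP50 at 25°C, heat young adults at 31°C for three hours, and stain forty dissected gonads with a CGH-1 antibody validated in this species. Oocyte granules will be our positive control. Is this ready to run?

Your answer would rest on a single growth history, and prior conditions can set how strongly an organism responds later. Merely shaking an Acinetobacter starter culture reduces the next day's biofilm, probably by limiting signalling between cells. Your warm incubator might likewise make a capable species look incapable.

In C. elegans, rearing at 24°C nearly abolishes large core granules while leaving oocyte granules, so your control would miss the problem. That assay needs worms raised at 20°C. For C. briggsae this is only a suspicion, so split one batch of eggs between 20°C and 25°C, match adult stages, and heat them together, including C. elegans reared at 20°C. If the cooler group gives more large core granules, adopt 20°C from hatching.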